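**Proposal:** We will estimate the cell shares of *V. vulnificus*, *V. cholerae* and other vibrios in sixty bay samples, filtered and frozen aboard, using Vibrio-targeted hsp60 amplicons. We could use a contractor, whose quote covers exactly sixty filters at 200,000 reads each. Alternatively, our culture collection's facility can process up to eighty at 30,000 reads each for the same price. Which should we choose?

**Review:** Growth during transport is the usual concern with vibrios, but freezing aboard disposes of it.

The choice turns on your inferring proportions from diverse templates amplified in one tube. When some are consistently recovered better than others, extra depth gives a sharper estimate of a skewed pool. Human genome sequencing offers a comparison: even with generous overall coverage, many duplication junctions receive almost no error-free short reads, probably because those regions sequence badly.

Your two named species are likely to be on the favoured side. At a tenth of cells, either can approach a quarter of reads, so both providers would probably have you overstating them. Each has hsp60 on both chromosomes, which may contribute, although primer affinity may matter too. Halving their reads is therefore no calibration, and the size of the effect is known for only one primer pair.

Choose the local facility, and spend the spare places on even and uneven mixtures of counted cells of your main species, extracted like the filters. Calculate each efficiency from the even mixture as read share divided by cell share. Divide field shares by these efficiencies and normalise to one. The correction should recover the uneven mixtures, and any remaining error belongs in your reported uncertainty.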